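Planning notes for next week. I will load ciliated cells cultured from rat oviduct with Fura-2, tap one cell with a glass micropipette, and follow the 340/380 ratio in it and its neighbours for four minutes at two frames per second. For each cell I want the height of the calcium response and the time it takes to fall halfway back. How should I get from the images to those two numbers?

Both numbers depend on where the ratio would have been without the tap. In these cells it can drift within minutes, because the two signals can decline at different rates and division cancels only their shared decay. Subtracting one resting value would count that drift as response. A downward drift would give me smaller peaks and faster recovery, and an upward drift the reverse.

So I will start by recording an untouched field for all four minutes under the same illumination. I will plot 340, 380 and their ratio, with and without background subtraction. If subtraction removes the drift, or what remains is negligible beside my smallest response, a constant baseline will do.

Otherwise I will repeat the four minutes with far fewer exposures. Less drift would point to bleaching or light damage. The same drift would point to leakage, dye redistribution or a real change in resting calcium, which would not be an artefact.

The first correction to try goes like this:

1. I collect at least 10 seconds before the tap. Twenty seconds gives me 40 frames.
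2. I fit D(t) = a·exp(−bt) to the whole-field ratio in those frames alone. The last frames stay out, since mechanically stimulated oviduct cells generally have not returned to baseline within a few minutes.
3. I fit the same 20 seconds of the untouched recording and compare the extended curve with everything that follows. A miss means extrapolating could add error, so I drop it and work on the source of the drift.
4. If the prediction holds, I calculate R(t)·D(0)/D(t) from each cell's ratio R.
5. I confirm that unresponsive cells stay flat to the end, then vary b within its uncertainty to see how far height and half-recovery time move.

The untouched field gets the first slot on Monday.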